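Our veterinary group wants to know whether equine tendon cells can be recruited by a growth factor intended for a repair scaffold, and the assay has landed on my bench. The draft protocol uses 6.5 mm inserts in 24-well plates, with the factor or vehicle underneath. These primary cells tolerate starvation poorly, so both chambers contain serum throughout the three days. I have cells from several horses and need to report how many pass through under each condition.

Most people would begin by staining the bottom of the filter and treating that as the number recruited. That assumes every arrival stays put. With days of incubation and serum on top, some may drop into the well, and if the factor loosens attachment, it could look useless while bringing more cells across. The evidence I know for this comes from carcinoma lines, so I must measure whether tendon cells do it too.

The essential change is to save the lower wells and count what is in them. My plan is as follows.

1. I will match serum across conditions and prepare separate wells for days one, two and three.
2. At harvest, I will raise each insert carefully and count its underside normally.
3. I will centrifuge the medium from below and count living cells in the pellet.
4. I will fix the floor with 70% ethanol, wash it gently twice in PBS, and score roughly eight random 100× fields, or image all of it if coverage is sparse or patchy.
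5. I will multiply each field average by the ratio of surface area to field area. The floor is about 1.9 cm² against the filter's 0.33 cm², so a floor field stands for nearly six times as much surface.
6. I will list the underside total, U, beside the floor and floating total, D. Recruitment is estimated by U + D, and staining overlooks the fraction D/(U + D).

Should the factor raise D alone, it has still increased the population beyond the filter. Should it lower U without changing the sum, I would suspect weaker attachment. If D is trivial everywhere, staining will do.

A growth factor may also affect division and survival, so I will check viability and repeat with mitomycin C adjusted to arrest these cells without killing them. Whether they crawl faster is a question for a separate scratch assay.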